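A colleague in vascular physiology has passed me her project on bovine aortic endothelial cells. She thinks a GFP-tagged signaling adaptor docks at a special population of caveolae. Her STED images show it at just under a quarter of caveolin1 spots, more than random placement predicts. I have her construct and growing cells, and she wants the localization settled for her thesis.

These images form by blurring each label over 40–60 nm, on a membrane where 100 nm caveolae often touch clathrin coats. An adaptor on a clathrin rim could thus give her percentage as easily as a real subset partner. Random placement and uniform membrane markers both miss that arrangement. Above all, I need clathrin visible in the same sample and a score for each caveola.

I will unroof in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, squirting 2% paraformaldehyde through a 19-gauge needle, then postfix in 4%. The adaptor gets Atto647N anti-GFP nanobody, caveolin1 gets rabbit antibody with Alexa594, and clathrin heavy chain gets mouse antibody with Alexa488. I will deplete the first two at 775 nm and the last at 592 nm. Parallel coverslips with cavin1 and dynamin2 will show how caveolar and clathrin-associated proteins score here.

A caveola counts as positive if it has above-background signal within about 75 nm of its center. I will score clathrin too, rims included. Then comes the deciding comparison, between caveolae near clathrin and those beyond 100–150 nm from its edge. That split has not been validated, so I will move the threshold and see whether my answer holds. I will also align and average about 100 caveolae to compare radial profiles with caveolin1, inspecting single spots because averaging weakens a subset.

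I can call the adaptor caveolar if it tracks caveolae, remains away from clathrin, and exceeds chance and dynamin2. Overlap only beside clathrin leaves it unproven. I will confirm with antibodies to the endogenous protein and take ambiguous results to correlative platinum replica electron microscopy.

Her thesis should note that this covers fixed bottom membranes and cannot establish shape or neck versus bulb. A negative would still allow brief, sparse, or easily washed-away binding.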